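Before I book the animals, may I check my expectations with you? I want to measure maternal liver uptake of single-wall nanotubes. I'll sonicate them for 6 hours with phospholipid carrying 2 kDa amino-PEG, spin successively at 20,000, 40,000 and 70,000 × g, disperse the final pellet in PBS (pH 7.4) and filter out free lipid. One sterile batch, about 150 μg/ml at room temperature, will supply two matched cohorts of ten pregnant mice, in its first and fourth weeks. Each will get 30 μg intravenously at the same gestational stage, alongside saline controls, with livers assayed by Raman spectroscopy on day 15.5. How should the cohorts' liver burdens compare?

My first expectation is that the two cohorts should have about the same liver burden. They get the same batch, at the same dose of roughly 200 μl, at the same stage of pregnancy, and are assayed on the same gestational day. Raman also detects the carbon itself, so there is no label to fade or fall off between cohorts.

What does differ is that the second cohort's material has spent about three more weeks at room temperature. If the tubes lost much of their coating and bundled, the liver's macrophages would capture them faster, and settling could make the delivered dose uneven. Since you've removed the spare lipid, there is little available to replace any that is lost. Is that likely over this interval?

The lipid's two hydrocarbon tails bind strongly to the nanotube wall, and in a closed vial of PBS there are no serum proteins to compete and no repeated washes to carry lipid away. A little may desorb until it reaches equilibrium, but that won't progressively strip the tubes. The ester bonds can hydrolyse, though near neutral pH at room temperature this is slow, and I'd roughly expect only a few percent to go in that time. The 2 kDa PEG layer keeps tubes apart even in physiological salt, your earlier spins remove the large bundles and poorly coated material, and sterility rules out microbial degradation. None of this suggests a change large enough to stand out against ordinary variation between mice in groups of ten.

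So the first expectation holds. Both cohorts should show a clear nanotube signal in the liver, absent from the saline controls, with similar mean burdens and overlapping individual values. Mix the stock before drawing each dose, as you normally would, and go ahead with the one batch.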